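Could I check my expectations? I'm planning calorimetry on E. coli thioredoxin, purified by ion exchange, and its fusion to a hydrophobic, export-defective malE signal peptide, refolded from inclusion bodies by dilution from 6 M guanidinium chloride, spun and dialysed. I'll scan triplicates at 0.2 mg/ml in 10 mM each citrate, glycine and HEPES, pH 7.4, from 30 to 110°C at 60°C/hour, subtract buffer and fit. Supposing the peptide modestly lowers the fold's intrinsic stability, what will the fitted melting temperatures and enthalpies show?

An equilibrium fit assumes that unfolded molecules remain free to refold throughout the transition. Oxidised thioredoxin largely meets that condition, melting at roughly 85 to 87°C with an enthalpy of roughly 400 to 450 kJ/mol. The fusion adds an exposed hydrophobic segment, and its recovery from inclusion bodies already hints at a tendency to associate. Spinning removes existing precipitate but cannot prevent aggregation on heating.

At 0.2 mg/ml, the fusion is roughly 14 µM. The transition spans about 10°C, so the scan spends about ten minutes crossing it. Aggregation competes on that timescale if its effective rate constant exceeds roughly 100 per molar per second, many orders of magnitude below the collision limit. An illustrative value of 10,000 would remove unfolded chains in about seven seconds. The low salt and net negative charge offer some protection, but probably not enough for hot, unfolded chains carrying this peptide. Removing them pulls unfolding forward, while aggregation typically releases heat and distorts the baseline.

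The intrinsic effect is small by comparison. With an unfolding entropy of roughly 1.2 kJ/mol/K, a loss of 2 to 4 kJ/mol lowers the melting temperature by only 2 to 3°C. Aggregation could shift it as much or more. Any soluble misfolded protein left from refolding would further reduce the enthalpy per mole.

Wild type should therefore give a clean, largely reversible peak, while the fusion will probably give a distorted, poorly reversible one with a lower apparent melting temperature and a reduced, unreliable enthalpy. Those differences would probably overstate the intrinsic destabilisation. Rescanning after stopping just beyond the peak, and varying concentration and scan rate, will test this. If the peak fails to return or shifts, the temperature should be reported as apparent, and stability measured by guanidinium titration with reversibility confirmed.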